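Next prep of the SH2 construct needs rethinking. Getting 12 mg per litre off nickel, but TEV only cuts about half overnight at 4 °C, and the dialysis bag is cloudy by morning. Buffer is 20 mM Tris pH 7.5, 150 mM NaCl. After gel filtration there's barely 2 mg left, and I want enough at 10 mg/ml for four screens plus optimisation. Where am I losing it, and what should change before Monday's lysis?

My best bet is that you're losing most of it as precipitate in the bag, with incomplete cleavage costing much of the rest. The likeliest cause is concentrated protein meeting low salt as the imidazole leaves, perhaps helped by leached nickel and oxidised cysteines. Your buffer also lacks reductant, which TEV needs to stay active.

For Monday, use 50 mM Tris pH 8.0, 300 to 500 mM NaCl, 5 to 10% glycerol and 0.5 mM TCEP, keeping the pH at least a unit from the cleaved construct's pI. Desalt promptly after nickel, dilute to about 1 mg/ml and add fresh TEV at 1:20 by mass. Cleave overnight at 4 °C, spin, pass back over nickel with 20 mM imidazole, then gel filter in 20 mM buffer, 200 to 300 mM NaCl and TCEP.

Before then, run any leftover bag pellet and supernatant on a gel. Mostly cleaved protein in the pellet means the domain is less soluble without its tag, so try 50 mM each of arginine and glutamate, or a phosphopeptide ligand if a complex would suit you. Both forms in the pellet point to buffer or concentration, while mostly TEV means the cloudiness is a distraction. In that case, check the gel filtration trace for a void peak and the concentrator flow-through for protein, and use a 3 kDa membrane.

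On Monday, also set up 50 µl digests with and without extra TEV, at 4 and 20 °C. If they all stall at half, the site is probably obscured or the protein aggregated. You can then screen with the tag on, if it's small, while recloning with a few extra linker residues.

Four 96-well screens at 200 nl per drop need about 1 mg including dead volume, and optimisation takes another 3 to 5 mg. Grow three litres, which covers that even at your present recovery, and concentrate a small portion first to check that it reaches 10 mg/ml.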